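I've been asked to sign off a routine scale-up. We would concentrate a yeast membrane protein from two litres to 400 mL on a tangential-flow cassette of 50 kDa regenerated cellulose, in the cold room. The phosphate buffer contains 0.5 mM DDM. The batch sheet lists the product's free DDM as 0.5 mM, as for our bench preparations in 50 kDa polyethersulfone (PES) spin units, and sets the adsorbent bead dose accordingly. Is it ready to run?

I see a number carried from one apparatus to another because their labels agree. An equal size rating doesn't guarantee equal passage of additives, so the product's composition may change with the hardware. If this cassette holds DDM back, we'll add too few beads, and could blame the leftover detergent's effects on the protein batch.

I can't settle it from the 70 kDa micelle mass. Retention depends on device and starting concentration, and mass against cutoff doesn't predict it. In spin units, dilute DDM passes 50 kDa PES but rises about threefold over a fivefold concentration on 50 kDa cellulose or 30 kDa PES. Membrane chemistry isn't a proven explanation, so for a cassette I have only a suspicion.

I'll hold the sign-off until we've run buffer alone at the planned flow, pressure and volume reduction, and balanced the DDM in feed, retentate and permeate. Since fouling may add retention, we'll dose the beads from an assay of total DDM in the real product.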